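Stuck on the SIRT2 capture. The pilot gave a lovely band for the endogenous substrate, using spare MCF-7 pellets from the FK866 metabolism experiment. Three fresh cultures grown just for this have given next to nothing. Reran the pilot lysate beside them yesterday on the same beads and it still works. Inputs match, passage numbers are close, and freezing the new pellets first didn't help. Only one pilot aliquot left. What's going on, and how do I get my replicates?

My best bet is that the FK866 made your pilot work. It blocks NAMPT and depletes NAD+, which SIRT2 needs for deacetylation. Acetylated substrate can therefore accumulate in the cells, and your bait can hold it without completing the reaction. Untreated cells may give you both less acetylated substrate and enough NAD+ to release what binds. Check whether those pellets came from the treated arm, and save the last aliquot for now.

Grow cultures with FK866 or vehicle, copying the original dose, timing and medium. If the details are missing, 10 to 20 nM for 24 hours is a reasonable start, extending to 48 hours if NAD+ hasn't fallen substantially. As a backup, give another dish 10 mM nicotinamide for 24 hours, which inhibits sirtuins directly and may build up the same bindable form. Harvest and lyse exactly as for the pilot.

Run four captures: vehicle, FK866, nicotinamide, and FK866 lysate with 1 mM NAD+ added during binding. Compare each band with its own input. A band that returns with FK866 gives you your method, and its loss with NAD+ supports catalytic release. Turnover is slow in the cold, so give all four tubes 20 minutes at room temperature before washing. Matching inputs only show equal total substrate, so if you can, also immunoprecipitate it and blot for acetyl-lysine, trying other acyl groups if that shows little.

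If the pilot pellets were vehicle controls, or neither treatment restores the band, the next suspect is the metabolism experiment's culture conditions. Reproduce its glucose, serum, confluence and time since feeding. After that, check whether the pilot lysis buffer contained deacetylase inhibitors that the new batch lacks, though these only preserve acetylation still present at harvest. This is when I'd use some pilot lysate, mixing it equally with either new lysate or buffer. Losing the band only with new lysate points to something interfering with capture, while keeping it suggests the new cells lack the bindable form.

Once the band returns, treat three independent cultures for your replicates, with vehicle and bead controls, and report the pretreatment as part of the method. Freeze spare treated pellets too. If capture remains unreliable, try catalytically impaired SIRT2 H187Y as bait with lysate from SIRT2-depleted cells.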